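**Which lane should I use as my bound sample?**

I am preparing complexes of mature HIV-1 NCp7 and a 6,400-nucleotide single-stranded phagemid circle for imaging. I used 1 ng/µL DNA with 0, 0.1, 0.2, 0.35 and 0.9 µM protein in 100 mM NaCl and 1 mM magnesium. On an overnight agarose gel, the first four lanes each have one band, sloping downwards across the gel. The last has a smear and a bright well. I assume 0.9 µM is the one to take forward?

The downward slope follows your protein dose, and it is probably your binding signal. On dilute circles with magnesium, NCp7 pulls the floppy strand together so tightly that the complex travels faster than bare DNA, despite being heavier and less negatively charged.

Take the 0.35 µM condition forward. Your DNA contains about 3 µM nucleotides, so that lane has one protein per nine, within the 8–10 range where compaction peaks. At 0.9 µM you have roughly one per three. That excess promotes fusion of particles, so choosing the most retarded sample would leave you imaging aggregates.

To check, rerun with protein-free DNA on both sides of the 0.35 µM sample, which will expose a crooked run. Note any linear DNA band in those controls. Also prepare a reaction that just begins to smear and a version with both partners diluted equally. Dilution should favour the fast band.

Keep your salt and magnesium, incubate for 30 minutes at 37 °C, and avoid concentrating the mixture for imaging. Atomic force microscopy can then confirm whether you have separate compact particles.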